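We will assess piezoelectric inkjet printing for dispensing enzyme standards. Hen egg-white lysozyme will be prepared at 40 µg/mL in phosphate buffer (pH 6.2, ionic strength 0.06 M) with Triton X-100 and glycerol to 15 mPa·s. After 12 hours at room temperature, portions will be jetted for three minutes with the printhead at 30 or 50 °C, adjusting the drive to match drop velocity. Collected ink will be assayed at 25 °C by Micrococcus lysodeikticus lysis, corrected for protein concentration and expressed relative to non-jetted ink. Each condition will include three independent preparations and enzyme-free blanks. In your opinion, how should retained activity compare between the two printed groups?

I start with what the usual advice to keep a printhead cool assumes: a fragile protein that begins unfolding at modest temperatures and cannot refold. Does lysozyme fit that description? It is small, held by four disulfides, and melts at roughly 70 to 75 °C near this pH. Reaching 15 mPa·s takes roughly 65% glycerol by weight, which stabilizes it further. For heat to separate the groups, an appreciable fraction would have to unfold irreversibly within minutes, some 20 °C or more below the melting point. That seems very unlikely, especially at a concentration that discourages aggregation, and reversible changes will disappear before the 25 °C assay.

I also wonder about viscosity, since warming from 30 to 50 °C will roughly halve it. Matching drop velocity leaves shear rates similar but lowers the stress in the warmer ink. That could help if shear were the main cause of damage, but such a compact protein is hard to unfold during microseconds in a nozzle. Losses at surfaces are more plausible, and Triton should limit those in both groups.

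Finally, the lysis assay relies on comparable pH, ionic strength and glycerol content. Both groups share one ink, and three minutes should allow little differential evaporation from so much glycerol. The protein correction covers small concentration changes.

I therefore expect retained activity to be about the same at 30 and 50 °C. Both may fall somewhat below the non-jetted ink, but any difference between them should be within assay scatter.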